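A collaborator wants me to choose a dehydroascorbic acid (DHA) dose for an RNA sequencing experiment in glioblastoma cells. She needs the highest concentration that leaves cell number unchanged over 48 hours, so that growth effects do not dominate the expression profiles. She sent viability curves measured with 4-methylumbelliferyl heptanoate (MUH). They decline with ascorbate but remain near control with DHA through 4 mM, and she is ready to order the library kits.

Picking 4 mM today could have her sequencing cultures with about half the normal biomass while calling them unaffected. MUH reports total esterase activity, which can conceal DHA's effect on cell number. This is established in only a few glioblastoma lines, so I need to check hers before naming a dose.

I will repeat the dilution series for 48 hours at a density that keeps the readouts linear, with parallel wells for counting. Immediately after MUH, I will wash the same wells twice with cold PBS and fix them in 10% trichloroacetic acid for 30 minutes at 4 °C. After four water rinses and drying, I will stain protein for 20 minutes with 0.4% sulforhodamine B in 1% acetic acid. Then I will rinse in 1% acetic acid, dry, dissolve in 10 mM Tris base, and measure A520 minus A620.

She will get both curves as 100 × (treated − blank) / (untreated − blank). I will recommend the highest dose at which protein and counts both remain at control levels, however far the MUH plateau extends.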